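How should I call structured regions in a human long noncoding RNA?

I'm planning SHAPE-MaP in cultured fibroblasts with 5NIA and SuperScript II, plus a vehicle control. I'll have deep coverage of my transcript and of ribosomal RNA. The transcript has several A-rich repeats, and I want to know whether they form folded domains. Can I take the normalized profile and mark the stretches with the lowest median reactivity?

First plot cumulative mutation rates for A, C, G and U separately, treated against vehicle, before normalizing. A low median could reflect one poorly responding base. Adenine is usually strong, but it responds least in Arabidopsis seedling mRNA with NAI and TGIRT-III. That rests on limited evidence and may not carry over to your system.

If your adenines rise as much as the rest, use your medians. Otherwise, check known accessible, unpaired rRNA positions, where weak adenines would suggest assay bias. Then recompute the medians without A, and mark only the repeats that stay low.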